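Dear colleague,

A cell biologist who sees a bright spot in Toxoplasma naturally assumes that it was there before the label. Yet a strongly expressed, tightly binding lipid probe can produce that cluster of vesicles itself, probably by withholding a lipid needed for granule maturation, while the parasite grows happily.

Similarly, someone timing fat cells as they travel through a fly pupa may label their actin with Utrophin-GFP. The label slows them, probably by stabilizing filaments that must keep rearranging. In each case, the means of seeing helps determine what is seen.

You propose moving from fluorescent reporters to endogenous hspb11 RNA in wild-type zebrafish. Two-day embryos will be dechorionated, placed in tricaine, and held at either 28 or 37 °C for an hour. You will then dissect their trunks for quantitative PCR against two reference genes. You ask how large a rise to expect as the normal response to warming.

Both of your groups receive a handling aid that affects the tissue sampled, and such aids can move a result without leaving any untreated sample to expose them. Tricaine stands where those labels stood, restraining muscle as Utrophin-GFP restrains migration, though by different means. I suspect that your rise will be too small, or absent, and that you would wrongly call the gene unresponsive.

My reason is that mild heat seems to switch on the hspb11 reporter through muscle hyperactivity. Ordinary tricaine, about 640 μM, erases that response when present just during heating. This isn't established for the endogenous transcript, so I can't give you a number. Run both temperatures with and without tricaine, in replicate pools of 20–30 embryos, and compare the two fold changes. Take the normal response from embryos left free to move, anesthetizing those only when you are ready to dissect.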